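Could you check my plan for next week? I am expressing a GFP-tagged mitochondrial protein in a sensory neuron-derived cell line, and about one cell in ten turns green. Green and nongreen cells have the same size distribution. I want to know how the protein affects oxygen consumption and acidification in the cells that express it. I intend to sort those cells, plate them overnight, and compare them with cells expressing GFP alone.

Sorting is the usual answer to a rare population, though it can be wasted effort when that population already dominates the signal, as the very large neurons can in overnight adult rat dorsal root ganglion cultures. Your green cells are no bigger than their neighbors, so an unsorted well would mostly report on nonexpressing cells. Proceed with your plan. Sort both constructs under the same conditions, check purity and viability, seed equal numbers, and assay them on one plate the next day, normalizing to cell counts.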